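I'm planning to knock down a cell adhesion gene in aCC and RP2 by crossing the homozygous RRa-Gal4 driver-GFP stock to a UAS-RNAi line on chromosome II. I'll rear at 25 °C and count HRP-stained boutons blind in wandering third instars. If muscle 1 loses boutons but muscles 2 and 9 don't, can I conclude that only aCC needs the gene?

Best answer: That comparison requires your tool to reach both cell types. When a method skips one subtype, the gap can pass for biology. In developing mouse cortex, small tracer injections miss the earliest-born neurons, and classifying those by their lack of label can reverse the apparent birth order of two classes.

Your skipped subtype could be RP2, whose requirement you would then wrongly exclude. At third instar, one driver-GFP copy can label essentially only aCC (muscle 1), whereas two add RP2 (muscles 2, 9 and 10). Your cross gives one. Weak Gal4 activity may remain in RP2, but you can't count on knockdown.

Use double balancers to make a stock homozygous for both RNAi and driver, then cross it to the driver stock. Give controls two driver copies too. Not every lab sees this dosage effect, so stain a pilot for GFP and HRP. Confirm knockdown in each neuron separately, and count only boutons traceable to it.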